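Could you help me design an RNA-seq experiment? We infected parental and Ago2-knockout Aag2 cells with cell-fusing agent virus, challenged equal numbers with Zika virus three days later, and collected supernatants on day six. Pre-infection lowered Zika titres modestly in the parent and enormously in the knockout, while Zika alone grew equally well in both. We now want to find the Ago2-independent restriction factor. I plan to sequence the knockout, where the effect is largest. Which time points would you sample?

Hold off on sequencing until you know that the knockout is healthy. Without RNA interference, a normally harmless virus can severely damage cells, and dying cells make little Zika virus. Your candidate list could consist mostly of stress and death genes. Equal seeding misses damage that develops later, and the Zika-only wells never met the first virus.

1. Give each line the first virus alone or a mock inoculum, and inspect it daily through day six.
2. Run MTT assays on parallel wells. Within each line, calculate viability as 100 × infected signal / mock signal.
3. Put those values beside exclusion, calculated as log10(Zika-only titre / pre-infected titre).

If both lines stay comparably healthy, sequence both, with mocks, at challenge and about a day afterwards. If the knockout deteriorates, its large effect probably reflects damage. In that case, sequence the parent, adding persistently infected cultures that have regained normal growth.

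For now, remove "Ago2-independent" from your aim. The knockout may have lost the normal mechanism entirely, with damage concealing that loss.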